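An expectation learned from one group tends to make a different group seem more familiar than it is, even after a cautious adjustment. Consider anxiety testing in mice, which commonly bury about ten of twenty marbles. Someone studying mothers with their pups might prudently expect five. In fact, these mothers bury almost none, so an effective drug could appear to do nothing.

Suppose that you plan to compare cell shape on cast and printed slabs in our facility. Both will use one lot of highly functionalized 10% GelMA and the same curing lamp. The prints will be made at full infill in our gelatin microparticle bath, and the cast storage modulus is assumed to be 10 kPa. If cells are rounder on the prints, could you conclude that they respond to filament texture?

That conclusion assumes broadly similar stiffness. The casting is your ordinary mouse, and a modest discount for porosity is the prudent guess of five marbles. You would overrate the prints' stiffness and might attribute a mechanical response to texture. Unlike the pups, which can be moved elsewhere for the test, the bath leaves a lasting effect, so rinsing will not restore the baseline.

GelMA printed this way can be over 16 times softer and swell about twice as much, probably because captured particles melt out. Evidence is limited, but plan around 0.6 kPa. Bring us three independent print batches with the bath removed, plus castings, for rheometry at 37 °C, 1% strain and 0.1 rad/s. Before claiming a texture effect, add cast controls with a similar measured modulus, bearing in mind that porosity and local stiffness may still differ.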